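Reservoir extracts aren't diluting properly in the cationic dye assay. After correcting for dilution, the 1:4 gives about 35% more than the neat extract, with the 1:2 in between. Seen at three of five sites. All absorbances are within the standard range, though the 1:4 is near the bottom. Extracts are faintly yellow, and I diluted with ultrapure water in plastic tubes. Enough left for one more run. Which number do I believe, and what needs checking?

The 1:4 is probably closest, but I wouldn't report any of them as final. Results that rise with dilution usually mean suppression, here most likely from humic material or anionic surfactants binding the cationics in competition with the dye. The yellow tint and the differences between sites both fit. Since the results haven't levelled off, even the 1:4 may be low.

The main alternative is a small blank or intercept error, multiplied by four. An offset of about 12% of the neat signal would explain the whole pattern, and then the neat result would be the better one. Check your existing data first: if the three affected sites have the lowest absorbances, suspect the offset, and if they are the yellowest, suspect suppression. Also, if the extracts are in methanol, diluting with water changed the solvent content, which can alter dye extraction. Adsorption to the plastic would lower the diluted results, so it doesn't explain this.

Use the last run for standard additions. For each affected site, take four equal portions at 1:2 and add zero and roughly 0.5, 1 and 2 times the amount already present, staying within range. Keep volume and solvent content identical in samples and standards, and allow 15 to 30 minutes before adding dye. Include one unaffected site, extra low standards and triplicate blanks made with the same water and tubes. A portion without dye will check for background colour. If extract is short, prioritise an unspiked and spiked pair at both 1:2 and 1:4.

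A shallower slope than the standards confirms suppression, so report the blank-corrected standard addition result, provided the plot is linear. If the slopes match and the new blanks account for the gap, use the neat value. If the plot curves or spike recovery stays below about 80%, report the 1:4 as an estimate that may be low, and add an anion exchange cleanup for the next samples.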